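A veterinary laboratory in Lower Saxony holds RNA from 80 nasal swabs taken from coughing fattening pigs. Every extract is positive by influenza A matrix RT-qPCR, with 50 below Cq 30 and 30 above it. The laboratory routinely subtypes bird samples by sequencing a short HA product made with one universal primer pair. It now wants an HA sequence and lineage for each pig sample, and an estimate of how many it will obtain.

The host has changed while the primers have stayed the same. To see why that matters, consider that a sequence requires both enough template and primers that can extend on it:

P(sequence) = P(enough RNA) × P(successful priming and reading, given enough RNA).

The Cq comes from the conserved matrix gene and informs only the first term. HA has diverged separately in each swine lineage, so an avian-validated pair can make the second term small. Most swabs may then fail, including strong ones. Adding degeneracy dilutes each matching primer variant, whereas giving every lineage its own pair raises the second term directly. The procedure follows from this.

1. Build separate alignments of recent regional avian-like H1, human-like H1, pandemic H1 and H3.
2. Choose a pair for each, covering 180–230 bases across the cleavage site. Keep degenerate positions few and 3′ ends closely matched, and relocate poorly fitting primers.
3. Combine all pairs in a one-step RT-PCR at 0.2 µM per primer.
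4. Incubate at 48°C for 30 minutes and 94°C for 2 minutes. Run 45 cycles of 94°C for 30 seconds, 55°C for 30 seconds and 68°C for 40 seconds. Finish at 68°C for 2 minutes, adapting enzyme-specific steps to the kit.
5. Gel-purify, sequence and compare with lineage references. Fine clades require longer reads.

Once primers fit, template becomes the main limit, so:

Expected sequences ≈ 0.9 × (number below Cq 30) + (number above Cq 30)/6.

Here that gives 45 + 5, or about 50, against perhaps a dozen from the universal pair alone. These rough rates include samples either approach would recover. The evidence is limited, and mismatch is the likely cause rather than a proven one, so revise the budget after piloting every lineage. If a strong sample amplifies another segment but not HA, inspect primer fit before repeating it.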